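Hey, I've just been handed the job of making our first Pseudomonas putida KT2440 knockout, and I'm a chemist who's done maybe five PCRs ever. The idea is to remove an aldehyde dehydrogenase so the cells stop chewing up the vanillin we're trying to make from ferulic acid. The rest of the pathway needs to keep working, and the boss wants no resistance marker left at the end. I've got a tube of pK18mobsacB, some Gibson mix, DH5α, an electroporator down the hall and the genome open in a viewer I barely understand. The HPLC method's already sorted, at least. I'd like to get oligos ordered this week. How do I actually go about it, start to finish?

Your pK18mobsacB will do this: you integrate it with kanamycin, then select for its loss on sucrose, leaving no marker. Allow about three weeks. The target is vdh (PP_3357), which sits between ech and fcs. You need both neighbours, so delete in frame, keeping roughly the first and last ten codons.

Export the gene with 1 kb either side into Benchling or SnapGene, and draw the finished plasmid with 700 bp from each side of the deletion joined in EcoRI/HindIII-cut vector. NEBuilder will design the four primers with 25 bp Gibson overlaps. Also order two genomic checking primers outside those arms, and have a colleague check the reading frame.

Amplify the arms from KT2440 DNA with a high-fidelity polymerase and GC enhancer. Purify, assemble with cut vector at 50 °C for an hour, transform DH5α and select on LB with 50 µg/mL kanamycin. Sequence the plasmid.

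Grow KT2440 overnight at 30 °C, wash 5 mL three times in room-temperature 300 mM sucrose and resuspend in 100 µL. Electroporate with 500 to 1,000 ng of plasmid (2 mm cuvette, 2.5 kV), recover in LB for two hours and plate everything on kanamycin. If nothing grows in two days, borrow E. coli S17-1 and transfer it by conjugation.

Restreak two integrants, grow overnight without antibiotic, and plate dilutions on salt-free LB with 10% sucrose. Patch fifty colonies with and without kanamycin, since sucrose selection is leaky here. PCR the sensitive ones with your outside primers. Some will be wild type, while deletions give a band about 1.4 kb shorter. Sequence two and freeze them in 20% glycerol at -80 °C.

Finally, compare mutant and parent on ferulic acid by HPLC, supplying glucose for growth. Expect some vanillin loss to remain, because KT2440 has other enzymes that attack it. Vanillic acid points to further dehydrogenases and vanillyl alcohol to reductases, which you can remove the same way.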